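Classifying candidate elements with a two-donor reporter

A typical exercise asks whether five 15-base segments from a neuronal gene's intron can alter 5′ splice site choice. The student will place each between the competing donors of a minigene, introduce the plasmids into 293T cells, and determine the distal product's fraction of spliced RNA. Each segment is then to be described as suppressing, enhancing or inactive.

Control inserts in this assay do not share one neutral value. Even a published control can suppress the intron-proximal donor, disguising true suppressors as inactive. When such a control contains a conserved intronic motif, the motif is the probable cause, although its presence may be coincidental.

A set of controls exposes this variation, but has not been shown to classify more accurately. Prepare six to nine unrelated 15-mers, screened against exonic enhancers, exonic silencers and conserved intronic motifs. Run them with the segments, and evaluate each segment against their average, their dispersion and the most suppressive of them.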